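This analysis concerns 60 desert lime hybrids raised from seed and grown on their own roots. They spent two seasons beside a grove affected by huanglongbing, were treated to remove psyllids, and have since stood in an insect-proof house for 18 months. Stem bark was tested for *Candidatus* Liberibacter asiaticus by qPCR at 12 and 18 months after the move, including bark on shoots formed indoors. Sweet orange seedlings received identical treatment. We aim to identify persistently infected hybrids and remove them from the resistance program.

The natural first analysis is to classify each plant by stem Ct and drop those that are repeatedly positive. We will do exactly that.

Such a rule would be unsafe for scions growing on infected rootstocks. There, bacteria probably flow in across the union, and their DNA can make stems positive even when leaves stay negative and budwood transmits nothing. Our plants have their own roots, carry no inoculum graft, and have long been free of psyllids. Nothing outside the plant can be replenishing the signal, so its persistence, especially in shoots formed indoors, indicates infection of the hybrid itself. Transmission grafts and cutting back are unnecessary for this decision.

The analysis will proceed as follows.

1. We will accept a run only if its positive control amplifies and its extraction blanks and no-template controls are negative. Samples whose plant internal control fails will be extracted again.
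2. We will treat Ct up to 34 as positive, values between 34 and 36 as suspect, and higher or undetected values as negative, after checking these starting cutoffs against our assay's performance.
3. We will confirm infection in the sweet orange seedlings as evidence that exposure was effective.
4. We will classify hybrids that are positive on both dates as persistently infected and remove them from the program.
5. We will resample plants with suspect or conflicting results. Plants without usable samples will count as missing.
6. We will report the number persistently infected divided by the number classified, with a 95% binomial confidence interval, separately for hybrids and sweet orange.

Hybrids that are negative on both dates will be reported as having no detected infection and retained for further screening. Natural exposure is uneven and bacteria are patchily distributed within plants, so a negative result will not by itself establish resistance.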